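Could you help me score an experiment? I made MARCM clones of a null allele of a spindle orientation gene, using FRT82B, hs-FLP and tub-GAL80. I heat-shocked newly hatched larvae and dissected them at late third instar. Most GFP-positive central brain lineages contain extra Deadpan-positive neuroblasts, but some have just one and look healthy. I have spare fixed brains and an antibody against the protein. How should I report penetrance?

Green lineages arise in this tissue by two routes. Recombination removes GAL80 and makes the cell homozygous mutant. Alternatively, a neuroblast switches off its intact tub-GAL80 and passes that state to its progeny, which turn green while remaining heterozygous. Counting both understates penetrance.

Start by staining your spare brains with the antibody in a separate channel. Have someone call each clone protein-positive or protein-negative without seeing Deadpan. Calculate penetrance among the negative clones, and report how many clones failed verification. Never drop a lineage just because it looks healthy. If lingering protein is a concern, repeat the cross with a GAL4-independent marker distal to the FRT on the GAL80 arm, since true clones lose it.

Next, raise siblings without heat shock under matching conditions. Count their neuroblast clones per lobe, including empty lobes, and divide by the corresponding count in induced larvae. This estimates the false fraction, which can be around a fifth but varies widely among insertions. If your healthy fraction is similar, the data are compatible with full penetrance.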